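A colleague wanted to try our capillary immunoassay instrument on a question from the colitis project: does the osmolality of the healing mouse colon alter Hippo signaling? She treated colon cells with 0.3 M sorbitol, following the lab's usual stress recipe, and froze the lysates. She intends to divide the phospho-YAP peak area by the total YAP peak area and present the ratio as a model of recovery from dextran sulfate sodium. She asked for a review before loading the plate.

The readout is suitable, but the treatment should be redone. Colonic contents gain only around 100 mOsm/kg during early recovery, equivalent to 0.1 M sorbitol. Her cells received three times that, and their response cannot be scaled down. From 0.2 M upward, LATS adds inhibitory phosphates to YAP. Near 0.1 M, phosphorylation drops and target genes turn on. She could therefore measure her peaks perfectly and reach the opposite of the relevant conclusion.

She should dissolve sorbitol at 1 M in medium, add 111 µL per 1 mL of culture, and lyse 20 minutes later. Controls get 111 µL of plain medium. She should look for smaller phospho-S127 and phospho-S381 ratios, backed by more CTGF and CYR61 RNA in parallel wells. Both changes should disappear without OXSR1, whereas the phosphorylation drop appears not to need NLK.

The mild effect has thin support and has not been seen consistently across labs. Spare capillaries should go to a 0, 0.05, 0.1, 0.2 and 0.4 M series, matched for timing and confluence, to check it in her line.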